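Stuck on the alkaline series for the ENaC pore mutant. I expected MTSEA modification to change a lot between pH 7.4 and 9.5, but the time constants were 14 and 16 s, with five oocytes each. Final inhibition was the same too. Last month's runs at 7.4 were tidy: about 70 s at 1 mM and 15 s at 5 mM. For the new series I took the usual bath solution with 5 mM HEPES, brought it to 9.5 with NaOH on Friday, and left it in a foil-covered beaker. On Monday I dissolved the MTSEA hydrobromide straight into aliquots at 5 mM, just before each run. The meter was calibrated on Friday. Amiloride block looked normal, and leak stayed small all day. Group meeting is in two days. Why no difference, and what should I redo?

Your alkaline solution probably wasn't near 9.5. HEPES, with a pKa around 7.5, barely buffers there, and the beaker absorbed carbon dioxide all weekend. Adding 5 mM MTSEA hydrobromide then supplied plenty of acid. Make a mock aliquot and measure its pH before and after adding reagent, which should settle this in minutes.

For the repeat:

- Use fresh solution with 20 mM CHES at 9.5, and matched HEPES at 7.4. Check the pH of the chamber outflow with reagent present.
- Dilute MTSEA from an ice-cold water stock seconds before use, ideally mixing inline, because it hydrolyses much faster in alkali.
- Start around 0.1 to 0.5 mM at 9.5 so that solution exchange doesn't limit a faster reaction. Time exchange with amiloride, and compare second-order rate constants.
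- Interleave both pH values, and include a run at 9.5 without reagent.

If the rates still match at a verified pH, try permanently charged MTSET, provided it reaches this site. MTSEA loses its charge in alkali, which could offset the gain in thiolate. A flat result with both would suggest an already ionised cysteine or a step that limits access.

The repeat fits into a day. For group meeting, last month's data stand at about 14 per molar per second, but call the pH dependence untested until then.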